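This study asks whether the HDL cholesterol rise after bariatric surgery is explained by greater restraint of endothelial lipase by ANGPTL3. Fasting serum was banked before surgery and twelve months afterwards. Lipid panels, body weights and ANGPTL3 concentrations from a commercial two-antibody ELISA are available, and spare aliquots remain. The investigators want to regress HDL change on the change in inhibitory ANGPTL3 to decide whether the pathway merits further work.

**Exposure measurement.** We will remeasure ANGPTL3 using the same N-terminal monoclonal for capture and detection, which requires repeated epitopes and so excludes monomers. Inhibition requires trimers, yet most serum ANGPTL3 appears to be full-length monomer. The existing ELISA counts both and probably overstates the inhibitory pool more than twofold.

**Validation.** The calibrator will be wild-type trimer checked by mass photometry. Size-fractionated serum must show one early trimer peak that rises with added wild type but barely changes with monomeric L124A. The mutant must raise the later peak in the total assay. Any ANGPTL3/8 cross-reactivity will be corrected.

**Primary model.** We will regress HDL change on trimer change, adjusting for baseline HDL and weight loss. Total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio in matching units will be reported for both visits.

**Limits.** Total may track trimer in health, but evidence is sparse and surgery could shift the ratio, so no fixed conversion will be applied. Monomer inactivity is inferred from mutants in vitro. We will not convert concentrations into percentage inhibition.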